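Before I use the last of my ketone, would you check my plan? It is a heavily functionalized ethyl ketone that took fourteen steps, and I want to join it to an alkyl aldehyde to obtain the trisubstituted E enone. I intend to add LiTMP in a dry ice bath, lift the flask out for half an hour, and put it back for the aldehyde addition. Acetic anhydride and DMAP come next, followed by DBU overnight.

Replace the half hour out of the bath with 20 minutes at −50 °C, measured in the solution. Give the base 30 minutes at −78 °C beforehand, and return there to add the aldehyde.

An uncooled flask can easily pass −30 °C, and such warming can turn an otherwise highly E-selective sequence into one giving around three parts E to one part Z. DBU does not necessarily bring all the adducts to the same alkene. Because this is established for few substrates, run a few milligrams through to the enone and inspect its crude vinyl signals before committing the rest.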